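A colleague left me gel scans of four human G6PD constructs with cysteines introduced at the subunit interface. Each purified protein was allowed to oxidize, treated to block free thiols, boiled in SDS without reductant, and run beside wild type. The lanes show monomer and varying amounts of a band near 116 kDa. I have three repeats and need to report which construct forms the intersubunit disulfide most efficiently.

Ranking by dimer fraction is standard, but it can mislead with unboiled, SDS-free G6PD samples, where healthy enzyme mostly dissociates and defective enzyme lingers as slow dimer. Reports of that vary between labs, so with such samples I'd check against activity.

These were boiled in SDS, however, which removes noncovalent dimers. What survives is covalently linked, and linkage is my question. I'll subtract background, calculate dimer / (dimer + monomer), average the repeats and choose the highest. A reduced lane should confirm that the link is a disulfide.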